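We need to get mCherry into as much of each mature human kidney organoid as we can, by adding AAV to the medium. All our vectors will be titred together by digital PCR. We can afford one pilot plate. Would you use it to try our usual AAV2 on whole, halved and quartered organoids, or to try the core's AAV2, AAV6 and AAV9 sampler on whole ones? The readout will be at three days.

Unreliable titres are what people usually fear in such pilots, but measuring all your stocks together by one method should keep the doses comparable.

The real issue is that the first design optimises access while taking the vehicle for granted. Cargo must both reach a cell and get into it, and if the second step is the bottleneck, improving the first achieves little. The small gains that do appear can keep you working on the wrong variable.

Cutting improves access, but AAV2 labels only around one renal epithelial cell in ten even in a flat sheet. Quartering would therefore probably leave you with damaged, mostly unlabelled tissue, and the impression that the pieces should be smaller still.

Use the sampler, and expect AAV6 to lead. It labels the great majority of monolayer cells and gives signal over nearly the whole intact organoid, where AAV2 is faint and AAV9 may show nothing. Nobody has established why, and the organoid evidence is only from images, so measure your own coverage.

Check that the cassettes are identical. Count cells from dissociated siblings, suspend one organoid per well in a low-adhesion 96-well plate, and add 100,000 vector genomes per cell, leaving some wells untreated. At 72 hours, dissociate some for flow cytometry and section the others, because a bright surface can conceal an empty middle. Stain with LTL and for PODXL to see whether proximal tubules and podocytes are both covered before you consider any cutting.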